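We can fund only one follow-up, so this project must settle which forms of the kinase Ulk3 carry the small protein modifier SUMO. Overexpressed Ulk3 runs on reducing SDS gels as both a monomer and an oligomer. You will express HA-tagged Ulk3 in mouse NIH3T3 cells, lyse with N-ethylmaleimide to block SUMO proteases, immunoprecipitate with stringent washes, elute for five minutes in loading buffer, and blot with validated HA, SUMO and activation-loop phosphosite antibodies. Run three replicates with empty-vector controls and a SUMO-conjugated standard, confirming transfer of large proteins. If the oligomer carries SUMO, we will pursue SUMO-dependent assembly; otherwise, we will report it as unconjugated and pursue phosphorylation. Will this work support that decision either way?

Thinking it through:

Losing SUMO during preparation is the obvious worry, but N-ethylmaleimide inactivates the cysteine proteases that remove it, and the isopeptide bond easily survives five minutes in reducing loading buffer. Stringent washes limit signal from loosely associated proteins, empty-vector lanes reveal antibody background, and your transfer check covers failure of large species to reach the membrane.

The oligomer itself raises a harder problem. If it really is an assembly that survives SDS and reducing agent, then it is either covalently linked or incompletely unfolded. In the second case, it can arrive on the membrane still tightly packed, with some epitopes buried. A flexible HA tag could remain exposed while SUMO, particularly SUMO holding subunits together, stays hidden from its antibody. You would then see an HA-positive, SUMO-negative oligomer in precisely the case where SUMO matters most.

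Your conjugated standard would not catch this, because it shows that the antibody recognizes accessible SUMO on a different molecule. A phosphosite signal would likewise show only that the activation loop is exposed, while its absence could mean either masking or no phosphorylation. Three replicates would repeat the same ambiguity. A positive SUMO signal is more useful, since it would justify investigating assembly, although it would not establish that SUMO causes it. A negative signal cannot by itself justify calling the oligomer unconjugated.

As written, then, the work does not support the decision both ways. I cannot say that masking is more likely than not, but I am confident your controls leave it open. Before committing the funds, excise the oligomer band, denature and digest it thoroughly, and look for SUMO and Ulk3 peptides by mass spectrometry, which does not depend on antibody access. Process a comparable amount of your conjugated standard alongside it to establish sensitivity. Turn to phosphorylation if Ulk3 is well recovered and SUMO remains absent, and report the oligomer as having no SUMO detectable at that limit.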